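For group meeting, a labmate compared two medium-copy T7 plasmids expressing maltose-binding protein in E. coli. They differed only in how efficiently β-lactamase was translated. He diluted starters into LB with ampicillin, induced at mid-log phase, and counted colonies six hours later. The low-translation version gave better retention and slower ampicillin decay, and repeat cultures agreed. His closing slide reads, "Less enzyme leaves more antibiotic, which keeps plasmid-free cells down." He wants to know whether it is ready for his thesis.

The observations can go in, but the explanation needs a control without ampicillin. In this kind of culture, the retention gain can be essentially unchanged when the drug is omitted. Expect an ordinary marker to end inhibition in roughly an hour and a weakened one in a few hours, leaving most of production unselected either way. His repeats establish reproducibility without identifying a cause.

I would ask him to do the following.

1. He should grow each plasmid in both plain LB and ampicillin LB, with and without IPTG. The induced pair in plain LB tests his claim, while the uninduced cultures show how much loss depends on expression.

2. He should plate at induction, every few hours thereafter, and next morning. By then both populations may be mostly plasmid-free, so the intermediate points are important.

3. He should express retention as the ratio of selective to nonselective colony counts, after verifying that his plates kill the host and spare all carriers. A weak marker can fail at 100 µg/mL and may require 20 µg/mL.

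4. He should find the improvement, modified minus parental, in each broth. Matching improvements would contradict the slide. An improvement that is reduced or lost in plain LB would show that selection plays a part.

5. He should compare that verdict with the time ampicillin actually remains above the host's minimum inhibitory concentration, using direct measurements instead of a half-life projection.

If the improvement survives, the thesis should call it independent of selection and probably due to lower marker burden. It is easy to dismiss β-lactamase as cheap beside an overexpressed protein, but its cost is the leading hypothesis here. It remains an inference, and growth rate and yield may show no measurable change. Until the control is done, the slide should list drug stability and retention as two findings.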